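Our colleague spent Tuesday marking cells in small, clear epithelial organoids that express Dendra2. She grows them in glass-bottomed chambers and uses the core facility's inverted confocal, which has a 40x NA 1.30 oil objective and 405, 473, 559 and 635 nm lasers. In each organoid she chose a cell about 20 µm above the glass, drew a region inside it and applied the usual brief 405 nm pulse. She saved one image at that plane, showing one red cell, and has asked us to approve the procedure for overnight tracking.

The procedure needs changing, because a single plane cannot show that a single cell was marked. Violet light converts Dendra2 on its way into and out of the focus, so cells above and below the saved image are probably red too. Turning down the power does not remove that cone.

She should use primed conversion. Blue light puts Dendra2 into an intermediate that lasts milliseconds, and red light completes the change. The need for both probably explains why conversion concentrates where they focus together. Her instrument needs no beam-separating attachment.

1. Keep the NA 1.30 objective. Dropping to about NA 1.05 would roughly triple the thickness of the converted zone.
2. Keep targets near 20 µm from the glass, and preferably within 50 µm. Expect the zone to grow from about 4 to about 8 µm over that range.
3. Use a power meter to set 473 nm to 2–4 µW and 635 nm to 1–2 mW at the sample, a ratio near 1:500.
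4. Select the fastest scan, about 2 µs per pixel, since slower scans broaden the zone.
5. Focus on the middle of the cell and scan a 4–5 µm circle within its borders for several seconds to a minute. Both lasers must be on simultaneously, so disable sequential scanning.
6. Check with 559 nm excitation between bouts. If the cell is faint, scan longer or repeat after half an hour. More blue light would bleach it.
7. Collect a z-stack and inspect side views for red neighbors.
8. Use spare organoids to find the shortest exposure visible with the overnight imaging settings. If she needs to see long processes, allow 2–4 hours for filling.

These widths are estimates from protein gels, and an oil lens loses focus quality with depth in watery samples. She should verify confinement in her own organoids and check that marked cells stay healthy.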